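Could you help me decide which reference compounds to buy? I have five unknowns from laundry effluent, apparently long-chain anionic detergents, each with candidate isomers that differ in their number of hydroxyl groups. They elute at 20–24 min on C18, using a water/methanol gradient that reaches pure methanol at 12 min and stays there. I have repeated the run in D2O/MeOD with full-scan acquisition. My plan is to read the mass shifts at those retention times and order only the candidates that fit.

All five elute during the methanol hold. In D2O/MeOD, such surfactants can arrive up to about 10 min earlier, as sharper peaks near the gradient's end. Reading masses at the old times could give you an unrelated ion and the wrong purchase.

Extract each candidate's exchanged mass from 10 min to beyond 24 min, looking first at 12–15 min. Keep the late end, because some peaks stay put. Before ordering, confirm pairs by accurate mass, fragments and homologues moving together. Evidence across columns is thin, so check a late surfactant standard in both eluents.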